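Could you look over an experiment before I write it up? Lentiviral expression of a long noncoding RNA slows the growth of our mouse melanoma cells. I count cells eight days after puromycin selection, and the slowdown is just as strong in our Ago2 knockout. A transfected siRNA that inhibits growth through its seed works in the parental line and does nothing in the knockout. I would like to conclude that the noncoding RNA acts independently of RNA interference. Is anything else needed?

Yes, you need a positive control delivered by lentivirus. Losing Ago2 can abolish a transfected siRNA's seed effect while expressed shRNAs keep working in the same cells. Seed repression requires no slicing, so other Argonautes can carry it out. Sustained expression may help load them, although that is unproven. Results differ between labs, so test your own line.

1. Express at least two known seed-acting shRNAs and a scrambled hairpin in both genotypes, using comparable vectors, the same selection and the same eight-day count. Run your RNA and empty vector alongside. Check expression, and compare each construct with its negative control within each genotype.

2. Read the shRNAs first, because they decide what you can claim. If they stop working in the knockout while your RNA still slows growth, you have evidence against RNAi. If they remain active, the knockout cannot exclude it.

3. If they remain active, delete Ago1 and Ago3 too, and repeat the controls. Measure Ago4, which can rise in a triple knockout.

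4. Repeat in another cell line, since dependence on Ago2 varies with background.

5. Capture all four Argonautes with the TNRC6-derived T6B peptide, and sequence bound small RNAs from expressing and empty-vector cells. Divide transcript-derived reads of 18–25 nucleotides by total reads. Extract their seeds, positions 2–7, and test abundant species as siRNAs. If you have seed-toxicity scores, compare enriched and depleted endogenous RNAs, treating any pattern as correlative.

Do not substitute a Dicer or Drosha knockout. Fragments can load without either enzyme, and seed effects may even strengthen.

For now, write: "Ago2 is not required for growth inhibition in these cells, and RNAi remains possible." The surviving phenotype does not support RNAi either, because a different mechanism could produce it.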